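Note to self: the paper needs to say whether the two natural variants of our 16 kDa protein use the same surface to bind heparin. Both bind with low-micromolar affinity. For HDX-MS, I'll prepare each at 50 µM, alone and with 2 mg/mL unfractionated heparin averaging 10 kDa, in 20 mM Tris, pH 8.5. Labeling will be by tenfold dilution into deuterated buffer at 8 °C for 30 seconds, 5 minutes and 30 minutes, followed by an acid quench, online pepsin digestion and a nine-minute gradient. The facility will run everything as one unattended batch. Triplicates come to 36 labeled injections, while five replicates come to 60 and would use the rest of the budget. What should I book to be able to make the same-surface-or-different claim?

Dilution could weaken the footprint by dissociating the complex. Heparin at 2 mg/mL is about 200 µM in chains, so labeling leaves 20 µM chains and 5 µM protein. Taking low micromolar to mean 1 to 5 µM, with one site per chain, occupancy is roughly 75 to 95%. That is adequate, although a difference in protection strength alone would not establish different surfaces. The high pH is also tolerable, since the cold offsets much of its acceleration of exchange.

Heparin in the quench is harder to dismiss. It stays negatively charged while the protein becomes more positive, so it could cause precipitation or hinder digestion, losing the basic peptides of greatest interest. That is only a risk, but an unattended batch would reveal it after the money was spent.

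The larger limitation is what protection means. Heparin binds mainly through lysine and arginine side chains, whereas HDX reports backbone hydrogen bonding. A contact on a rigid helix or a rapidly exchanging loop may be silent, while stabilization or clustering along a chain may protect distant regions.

Distinguishing a contact from those secondary effects requires seeing which protection appears first as heparin is added. A single dose cannot show that, however often it is repeated. Dose also controls how much heparin reaches the quench, so one titration addresses both interpretation and peptide loss.

No binding calculation supplies the right range, and the occupancy estimate assumes an orderly complex that has not been demonstrated. Sparse experimental evidence on long heparin chains is what places the starting point near five proteins per chain. At one chain per protein or more, protection can become global and coverage can collapse, with aggregation a suspected cause. The plan uses four chains per protein. The effect is disputed between laboratories and may not hold for this protein, so it needs a direct test.

Book only a 12 injection pilot for now, covering both variants at 50 µM with 0, 0.1 and 0.25 mg/mL heparin, labeled in duplicate for 30 seconds. Deuterium is essential because an unlabeled digest cannot reveal blanket protection. Follow with triplicates at the lowest dose giving a local footprint and good coverage, for 48 injections overall. Base the comparison on regions that appear first and strengthen with dose, and leave the claim open if none do.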